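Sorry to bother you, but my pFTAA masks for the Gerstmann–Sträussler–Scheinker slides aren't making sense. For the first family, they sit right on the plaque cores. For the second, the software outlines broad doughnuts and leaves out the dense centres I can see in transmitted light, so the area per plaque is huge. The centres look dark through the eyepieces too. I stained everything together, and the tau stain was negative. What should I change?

Change how you identify the cores before adjusting the threshold. They're dark by eye too, so the software is following the fluorescence. My best bet is that pFTAA is missing the second family's PrP cores, possibly because they're packed differently, and lighting up Aβ around them. A negative tau stain doesn't exclude Aβ. Check the families' PRNP mutations, since pFTAA can label A117V cores yet leave F198S cores dark.

First, view an existing slide with a long-pass filter or spectral scan, in case the centres emit outside your usual band. Then stain neighbouring sections from both families with thioflavin S or Congo red, an Aβ antibody and a mid-region PrP antibody such as 3F4 (terminal antibodies can miss cores). Amyloid-positive PrP centres inside Aβ-positive halos would explain both the holes and the huge areas. Confirm by double labelling, since diffuse PrP also surrounds cores.

Dye quenching and poor penetration are the other candidates. Try a tenfold pFTAA dilution on one section and overnight incubation on another. Brighter centres after dilution suggest quenching, while filling in overnight suggests limited access. Compare fixation and formic acid records too, keeping your usual prion precautions.

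If the centres stay dark, measure cores in both families using thioflavin S, Congo red or transmitted light. Both dyes also bind Aβ, so check the masks against both immunostains and exclude Aβ rims. Report the pFTAA halo separately. Using "fill holes" alone would make your areas even larger, because the halo would still be counted. Do keep the doughnut images, as they may show a real difference between the families.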